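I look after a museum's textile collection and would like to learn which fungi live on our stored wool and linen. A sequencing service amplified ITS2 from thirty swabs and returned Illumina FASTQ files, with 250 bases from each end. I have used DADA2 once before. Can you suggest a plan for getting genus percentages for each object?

Strip primers and read-through, then run all swabs through Trimmomatic in paired mode with SLIDINGWINDOW:5:20 before any filtering. This clips each read once five neighboring bases average under Q20. Continue in DADA2 with complete pairs and truncLen=0.

The clipping matters because certain fungi yield reads that start well and abruptly go bad. Left whole, these are rejected or never merge, so an object's main colonizer could go unreported. Support comes from few sample types, so compare clipped and unclipped counts yourself, and clip more gently if long amplicons disappear.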